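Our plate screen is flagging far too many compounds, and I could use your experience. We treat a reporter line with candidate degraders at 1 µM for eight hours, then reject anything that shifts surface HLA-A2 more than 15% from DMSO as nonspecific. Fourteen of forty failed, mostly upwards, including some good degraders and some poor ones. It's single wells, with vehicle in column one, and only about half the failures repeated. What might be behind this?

My best bet is assay noise plus a plate position effect. A 15% cutoff can easily sit within single-well variation, and with vehicle confined to an edge column, a low reading there makes everything else look high. That fits the upward bias and poor repeatability.

First plot your existing values by well position and acquisition order. Then run an all-DMSO plate through the whole protocol and count the failures. Edge patterns suggest evaporation or temperature, so fill the perimeter with PBS. Drift suggests staining or reading delays, so use a multichannel and fix the cells before acquisition.

Retest in triplicate with shuffled positions, eight or more scattered vehicle wells and matched DMSO. Use live-singlet medians, and flag shifts beyond three standard deviations of vehicle that repeat on another day.

Some repeaters may be real. Stress can alter class I, and compound fluorescence or larger cells can inflate the signal, so check viability, scatter and treated unstained wells. If your target is abundant and stable with a strong A2 epitope, degrading it may itself raise A2 by supplying peptides that stabilise it, although that wouldn't readily explain the poor degraders. So rather than requiring flat A2, test repeaters at 0.1, 0.3 and 1 µM in cells with and without the target, ideally alongside inactive analogues, and also stain an allotype that doesn't bind the epitope. A rise confined to A2 in target-expressing cells fits on-target activity. A shift that persists without the target is good grounds for calling it nonspecific. I wouldn't discard any of the fourteen yet.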